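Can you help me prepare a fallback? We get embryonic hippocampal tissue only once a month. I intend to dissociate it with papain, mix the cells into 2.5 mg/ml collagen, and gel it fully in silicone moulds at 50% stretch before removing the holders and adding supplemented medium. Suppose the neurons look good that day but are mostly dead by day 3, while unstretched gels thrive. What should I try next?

Thriving controls would direct me to the one thing the other cells experience, which is having their scaffold shortened after it has become solid. Separate fibrils in a liquid can apparently turn without much disturbing their neighbours. Joined into a mesh, they bend and buckle, and probably press on the cells among them.

Removing your holders does this to set collagen, and delayed death is the expected outcome for these neurons at 50%, even when they are freshly dissociated and round. The delay makes it look like a feeding problem, so you could spend months changing supplements. Look for surface wrinkles, which also suggest a late release. Merely lowering the stretch is a gamble, since the safety of late release at smaller strains is unknown.

Change when you remove the holders, preferably in your very first preparation. Load the mixture ice-cold and release after about five minutes at room temperature, while it is still partly liquid. Then complete gelation for 30 minutes at 37 °C and add medium. This preserves survival and aligns the gel without any reduction in strain. While waiting for tissue, rehearse with labelled collagen to find the earliest release that orients your batch, remembering that three minutes is generally too soon. Keep the unstretched controls, and judge success no earlier than day 3.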